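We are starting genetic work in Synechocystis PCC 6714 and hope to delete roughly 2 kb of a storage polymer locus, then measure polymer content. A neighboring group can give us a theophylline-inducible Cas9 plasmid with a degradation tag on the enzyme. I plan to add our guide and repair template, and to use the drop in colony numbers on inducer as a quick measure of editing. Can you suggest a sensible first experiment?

Change the construct and the readout before you begin. In Synechocystis PCC 6803, tagged Cas9 copes with easy edits but can miss a deletion of about 2 kb that the untagged enzyme completes. Limiting leak this way probably leaves too little Cas9 after induction. The default there is untagged Cas9 behind Ptrc, its full leader and riboswitch B, which handles a wider range of edits, though not every site.

Its performance beyond that host is not established, so treat it as your starting design in PCC 6714 and check it by PCR. Assemble it on RSF1010 with your repair template and a weakly expressed guide. Select without inducer, then spread fresh colonies on plates with and without 0.25 mM theophylline. After 10–14 days, genotype green, unbleached colonies from both.

Do not use the drop in colony numbers as your score. At nblA in PCC 6803, editing starts before induction and most cells survive fully edited, so poor killing can conceal success. Take clones into the polymer assay when PCR shows the deletion and no remaining wild-type allele.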